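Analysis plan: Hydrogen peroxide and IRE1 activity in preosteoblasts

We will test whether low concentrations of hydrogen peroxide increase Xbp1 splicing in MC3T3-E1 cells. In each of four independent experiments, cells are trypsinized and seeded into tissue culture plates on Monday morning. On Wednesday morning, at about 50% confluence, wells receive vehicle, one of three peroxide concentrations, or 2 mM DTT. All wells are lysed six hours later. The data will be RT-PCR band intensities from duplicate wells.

The vehicle wells will serve as the resting baseline, and we will compare treated wells with them directly.

That choice would be unsafe if cells were treated on the day of plating. MC3T3-E1 cells splice Xbp1 substantially while they attach and spread, most strongly at around 6 hours, whether or not trypsin is used. The response has subsided by 24 hours. Our cells have been on their plates for 48 hours at dosing and are still subconfluent, so it does not affect this design. No additional recovery period, post-plating time course or background correction is needed.

The analysis will proceed as follows.

1. We will amplify across the 26-nucleotide intron and measure the spliced band, S, and the unspliced band, U, from gel images with no saturated pixels.
2. We will calculate S/(S + U) for each well and average the duplicates, giving one value per condition in each experiment.
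3. We will confirm that DTT clearly increases splicing over vehicle. Any experiment in which it fails to do so will be reported as an assay failure and repeated.
4. We will estimate the effect of each peroxide concentration as its spliced fraction minus the vehicle fraction from the same experiment.
5. We will fit an analysis of variance to the vehicle and peroxide values, with concentration as a factor and experiment as a block. Dunnett's procedure will provide comparisons with vehicle and simultaneous 95% confidence intervals. The sample size is the four independent experiments.
6. We will present all individual fractions, including controls, and give fold changes wherever the vehicle band is measurable. The methods will state the plate type and time since seeding.

An increase whose confidence interval excludes zero will be interpreted as peroxide-induced splicing above the resting level. Otherwise, we will report the largest increase that remains compatible with the data.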